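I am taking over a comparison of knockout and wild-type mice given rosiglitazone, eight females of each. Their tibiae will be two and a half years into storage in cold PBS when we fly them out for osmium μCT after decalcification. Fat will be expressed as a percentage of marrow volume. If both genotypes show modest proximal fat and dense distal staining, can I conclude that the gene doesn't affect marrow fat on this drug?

That reading takes for granted that two sets of containers are still as full as when they went on the shelf. Partial emptying can make unequal contents look alike, because the difference leaves with the lost material.

For these tibiae, the exit would be a tear in the proximal cortex. Such tears occur in bones stored this long and flown, though I can't confidently blame either circumstance. They reduce proximal and total fat enough to mask a genotype difference. My percentages would fall too, since the cavity is still counted after its marrow has gone. I could end up dismissing a gene that matters.

Dense distal staining is expected with or without a tear, so I must look at the walls themselves. With genotypes concealed and no contours yet drawn, I'll classify each bone from its cross-sections, requiring both a split and missing or escaping marrow to call it ruptured. I'll count ruptures per genotype, and compare damaged with intact bones by region within each. Then I'll test proximal and total fat in the intact ones. Should a genotype have none, its values are minimum estimates and the question stays open.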